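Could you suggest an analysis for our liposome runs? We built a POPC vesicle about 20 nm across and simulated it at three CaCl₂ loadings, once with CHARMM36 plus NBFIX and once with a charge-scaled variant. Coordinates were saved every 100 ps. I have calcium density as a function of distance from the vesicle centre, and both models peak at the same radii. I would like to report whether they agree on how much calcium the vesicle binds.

Measure how many ions touch lipid oxygens. A given radius holds both coordinated and fully hydrated calcium, and NBFIX suppresses coordination without necessarily moving ions outward. On POPC, matching peaks can therefore conceal much weaker binding.

1. Select all phosphate and ester carbonyl oxygens. Confirm in each model that the calcium–oxygen radial distribution function has its first minimum near 0.325 nm.
2. In every frame, count ions within that distance of any selected oxygen, once each, using periodic distances.
3. Average and divide by the lipid count. The lumen and exterior may reach different concentrations, so treat each leaflet with its own solution.
4. Estimate each bulk concentration as 55.5 M times the calcium-to-water ratio far from the lipids. Expect a noisy value in the small lumen.
5. Plot bound ions per lipid against that concentration, after verifying that ions repeatedly attach and leave.

Most evidence comes from flat bilayers, so let your counts establish the size of the gap. If later vesicles contain phosphatidylserine, add its carboxylate oxygens and compare afresh, because NBFIX may then bind as much or more.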